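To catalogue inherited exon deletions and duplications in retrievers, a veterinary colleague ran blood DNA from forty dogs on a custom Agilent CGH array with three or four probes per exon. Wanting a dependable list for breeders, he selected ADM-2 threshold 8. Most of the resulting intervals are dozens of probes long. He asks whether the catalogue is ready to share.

It needs reanalysis first. ADM-2 rewards length, so threshold 8 can discard real single-exon changes while admitting long, shallow artifacts. Rerun at 6 with Fuzzy Zero off, accepting two or more probes with an absolute mean log2 ratio above 0.3. Keep calls where at least a third of the probes, and two in a three-probe call, reach +0.5 or −0.8. Real single-copy changes usually get there, whereas artifacts seldom do. Examine every dog's profile, including uncalled exons, check these human-derived cutoffs against small known canine variants, and confirm findings by qPCR.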